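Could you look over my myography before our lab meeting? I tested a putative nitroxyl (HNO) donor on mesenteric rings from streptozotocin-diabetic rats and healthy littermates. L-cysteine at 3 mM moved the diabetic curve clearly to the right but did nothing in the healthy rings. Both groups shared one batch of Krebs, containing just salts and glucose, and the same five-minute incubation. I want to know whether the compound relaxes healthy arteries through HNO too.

You cannot tell yet, because the diabetic rings do not validate the healthy ones. In chelator-free Krebs, the established HNO donor Angeli's salt can give exactly your pattern, with a severalfold shift in diabetes and almost none in health, despite a short cysteine incubation. Including EDTA recovers inhibition in healthy arteries. Your diabetic inhibition stands, but present the healthy result as inconclusive and show the recipe.

1. Remake all your Krebs with about 26 µM EDTA.
2. In each group, run your compound and Angeli's salt with and without the five-minute, 3 mM cysteine treatment. The EDTA evidence covers only one donor, and metal contamination varies, so let Angeli's salt show whether you added enough.
3. Estimate ΔpEC50 (untreated minus treated) and the change in maximal relaxation, each with a confidence interval. The fold shift equals 10^ΔpEC50. Accept either lost potency or a reduced maximum as inhibition.

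Within each group, two inhibited responses suggest HNO without establishing it. Inhibition confined to Angeli's salt weighs against extracellular HNO, while two unchanged responses mean the assay needs fixing.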